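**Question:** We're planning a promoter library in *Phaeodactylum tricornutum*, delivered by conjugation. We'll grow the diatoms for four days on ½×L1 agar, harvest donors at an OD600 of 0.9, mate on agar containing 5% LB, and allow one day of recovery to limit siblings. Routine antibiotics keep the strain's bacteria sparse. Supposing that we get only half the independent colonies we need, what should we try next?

**Best answer:** Look at how the recipients live before the procedure begins. Living material is shaped by its recent surroundings, and moving it into good conditions doesn't instantly undo that. Brain organoid slices left floating for days can fail to grip coated glass that fresh slices attach to, possibly because the cut surface heals. Someone adjusting the coating would be working on the wrong step.

You could similarly spend weeks adjusting donors while the loss occurs on your plain growth plates. Longer recovery would raise the count, but some of the extra colonies may be siblings, which add no coverage.

I would put 5% LB in the growth plates as well. In this species, that roughly doubles the cells harvested and also doubles the exconjugants from a fixed number of cells. The diatoms may be using the organic nutrients, though that is unproven. Sparse resident bacteria are no reason to leave it out.

Use 50 mL LB per litre of ½×L1 agar, and grow for four days at 18°C under lights. Confirm microscopically that bacteria haven't taken over, adjust to 5 × 10⁸ cells/mL, and spend the surplus cells on additional independent matings.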